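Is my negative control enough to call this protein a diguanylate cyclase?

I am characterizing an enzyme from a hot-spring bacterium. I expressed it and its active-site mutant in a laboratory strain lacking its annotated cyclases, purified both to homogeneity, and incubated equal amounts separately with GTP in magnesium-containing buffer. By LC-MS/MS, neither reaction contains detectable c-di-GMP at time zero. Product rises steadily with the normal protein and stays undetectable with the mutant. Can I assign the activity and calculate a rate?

Best answer: Yes, you can do both, and the mutant is a suitable control.

Dead cyclases can mislead when they are used to define the baseline inside living cells. A deletion strain may keep making c-di-GMP, for instance from a pseudogene whose catalytic domain survives past an early stop, and expressing inactive protein can hide that pool. Not every lab sees this, so anyone measuring cellular levels should check with an empty-vector strain.

Your measurements use purified protein in buffer. There is no host pool in the tube for the mutant to suppress, and you measured the starting level directly. The identically prepared mutant does its usual job of showing that product formation depends on the active site.

Go ahead and fit the initial linear part of product amount against time. Divide the slope by the amount of enzyme to obtain specific activity, and give the temperature and GTP concentration. Report the mutant as having no detectable activity, along with your detection limit and incubation time.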